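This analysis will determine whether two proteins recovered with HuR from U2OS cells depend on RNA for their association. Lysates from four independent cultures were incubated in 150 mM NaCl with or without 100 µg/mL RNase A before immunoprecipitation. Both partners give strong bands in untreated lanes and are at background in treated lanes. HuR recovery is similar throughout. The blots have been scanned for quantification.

We will divide each partner's bait-normalized signal after RNase by its untreated value and report all replicates, treating undetectable bands as upper limits. Additional digests at 450 and 600 mM NaCl, with matched untreated controls, are warranted when a partner survives RNase at 150 mM, because compact particles can keep bridging RNA away from the enzyme. Here both partners were released at 150 mM, so the RNA was accessible. We will proceed with the existing samples and report both associations as RNA-dependent.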